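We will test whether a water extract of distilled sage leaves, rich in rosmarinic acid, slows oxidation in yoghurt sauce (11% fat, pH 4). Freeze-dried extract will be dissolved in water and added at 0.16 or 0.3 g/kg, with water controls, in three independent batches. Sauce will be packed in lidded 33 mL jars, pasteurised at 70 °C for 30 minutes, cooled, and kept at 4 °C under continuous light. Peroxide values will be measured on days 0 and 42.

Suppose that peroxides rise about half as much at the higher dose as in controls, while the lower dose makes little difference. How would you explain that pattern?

A peroxide value reflects the oxidising capacity of the extracted fat, mainly its lipid hydroperoxides, and so records their formation minus their breakdown. Under continuous light, riboflavin in the yoghurt can drive formation through both radicals and singlet oxygen. If the extract did nothing, all three sauces should rise similarly, unless it somehow concealed the peroxides.

Concealment is conceivable because phenolics can reduce the ferric iron or iodine generated in peroxide assays. However, rosmarinic acid is polar and largely ionised at pH 4, so little should follow the fat through extraction. Enough would have to carry over to hide half the rise, while about half that dose hid almost nothing. That is unlikely, and the day 0 values offer a partial check. Faster hydroperoxide breakdown could also lower the reading without protecting the fat, since phenolics can reduce iron to its more reactive form. At 4 °C, with milk proteins binding some of the metal, this is a less likely explanation than slower formation, although aldehydes would need measuring before claiming better flavour.

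Pasteurisation might also destroy part of the dose. To explain the ineffective lower dose, the loss would have to be substantial, yet rosmarinic acid is fairly stable in acid, and 30 minutes at 70 °C in a closed jar is mild. Only modest loss is expected.

The likeliest explanation is therefore real, dose-dependent antioxidant protection. The phenolics intercept radicals in the water and at droplet surfaces, and may quench excited riboflavin. At 0.16 g/kg, the amount left available after protein binding is probably too small, or too soon consumed, to make a clear difference by day 42, whereas 0.3 g/kg sustains partial protection. Two sampling days cannot distinguish a longer lag from a slower rate, and these doses do not establish a sharp threshold, but the higher dose can reasonably be said to halve peroxide accumulation under these conditions.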